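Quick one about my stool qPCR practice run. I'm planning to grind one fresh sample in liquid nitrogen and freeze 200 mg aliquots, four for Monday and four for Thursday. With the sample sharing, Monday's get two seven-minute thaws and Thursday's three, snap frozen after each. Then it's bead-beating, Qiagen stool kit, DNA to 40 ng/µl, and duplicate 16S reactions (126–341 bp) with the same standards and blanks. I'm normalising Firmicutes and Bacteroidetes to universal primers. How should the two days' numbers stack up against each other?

Let's imagine that Thursday disagrees with Monday while the standards and blanks look perfect. Those controls never went through the stool's thawing, so they can't see changes in the aliquots themselves. The step to examine is therefore the one extra seven-minute thaw.

Freezing and thawing can rupture cells, with Gram-negative Bacteroidetes generally more vulnerable than Firmicutes. But we are counting DNA, and a ruptured cell still contributes its DNA when we extract the whole aliquot. To shift the ratio, nucleases would have to destroy the released DNA, and do so selectively. Even for a twofold change, about one cycle, we would need to lose half of one group's targets in that extra thaw. A 200 mg aliquot spends much of seven minutes still cold, and targets of 126–341 bp survive considerable fragmentation, so that is unlikely. There is also too little warm time for meaningful growth.

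Could the extra cycle instead make tough Firmicutes easier to extract? Perhaps slightly, but we have already ground everything in liquid nitrogen and thawed it twice, and bead-beating follows. One more cycle should add very little lysis.

The other thing the standards miss is a difference between extraction days. Grinding makes our aliquots alike, while fixing the DNA input and normalising to universal 16S removes most differences in overall yield. With the same bead-beating settings, any remaining taxon bias should be small.

So we should expect Monday and Thursday to give essentially the same normalised Firmicutes and Bacteroidetes values, with overlapping sets of four and no clear shift from the third thaw. As a rough guide, differences of a few tenths of a cycle in ΔCq, or about 10–30% in relative terms, would be ordinary extraction and qPCR scatter. The two groups needn't sum to 100%, because other taxa are present and primer coverage differs. We can run it as planned.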